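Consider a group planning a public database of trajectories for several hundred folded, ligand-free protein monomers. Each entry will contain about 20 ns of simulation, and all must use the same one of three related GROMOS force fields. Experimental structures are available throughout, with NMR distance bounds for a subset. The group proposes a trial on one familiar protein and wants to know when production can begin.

Every database entry will inherit the force-field choice, so that choice needs evidence from several proteins. At this run length, structural scores change more from protein to protein, and even between starting velocities, than between related GROMOS force fields. Expect average force-field gaps of a few tenths of an ångström in size-normalized RMSD, with NOE gaps lost in noise. Tight error bars on the familiar protein say nothing about variation across the collection.

Begin with roughly five diverse proteins from the NMR subset. Simulate each three times per force field, keeping conditions and lengths equal. Compare within-protein differences in RMSD, hydrogen bonds, surface area, secondary structure and NOE violations.

For each NOE, calculate R = ⟨r^−3⟩^(−1/3), where r is the proton–proton distance. Add up max(0, R − upper bound) and divide by the number of reported NOEs. Do this for each run, then for the analyzed frames of all three together. The experiment averages over an ensemble and emphasizes close approaches, so individual scores overstate violations when runs occupy different conformations.

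Next, locate the largest violations on the structure, as they can all belong to one residue. A pattern consistent with interchanged ring hydrogens most likely comes from an assignment error. Treat those assignments as ambiguous, apply pseudoatom corrections under all three force fields, and retain both scores. Relaxed bounds can also mask a wrongly oriented ring or missing flips, so verify any assignment on which the choice rests.

If proteins favour different candidates, enlarging the panel is the first remedy to try. One suitable analysis is a mixed-effects model with force field fixed, and protein and replicate within protein random. Omit the replicate level for pooled scores. Control false discoveries across pairwise comparisons, and refit without each protein in turn. Even dozens of proteins leave trade-offs between metrics, so document their effect sizes.

Hold production until the pilot, extended if necessary, supports either a consistent provisional preference or an openly described compromise.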